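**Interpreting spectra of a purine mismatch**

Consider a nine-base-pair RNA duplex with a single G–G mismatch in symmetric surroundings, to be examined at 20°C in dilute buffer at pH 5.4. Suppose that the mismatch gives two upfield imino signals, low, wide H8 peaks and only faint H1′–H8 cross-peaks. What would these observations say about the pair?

A quick assignment of two anti guanines with two bonded iminos could be wrong on both counts. Faint NOEs do not establish anti when the lines are broad, and an imino can be visible without being bonded. The pattern probably comes from a Hoogsteen pair interconverting between syn–anti and anti–syn, with the anti base's imino bonded and the syn base's exposed.

To test this, follow the aromatic and imino regions over several temperatures well below melting. Acquire a short-mixing NOESY where H8 is sharpest. If H8 narrows or splits and its H1′ NOE clearly exceeds those of Watson–Crick guanines, exchange was concealing a syn base.

Lines that remain broad decide nothing. The next thing to try is N1-methylguanosine in place of one mismatched guanine, looking for the downfield C8 shift that marks syn. Because the methyl can itself favour syn, compare imino spectra of both duplexes, disregarding the proton it replaces. Set the analogue aside if many peaks move, and use it as evidence for an existing syn state if they scarcely change.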